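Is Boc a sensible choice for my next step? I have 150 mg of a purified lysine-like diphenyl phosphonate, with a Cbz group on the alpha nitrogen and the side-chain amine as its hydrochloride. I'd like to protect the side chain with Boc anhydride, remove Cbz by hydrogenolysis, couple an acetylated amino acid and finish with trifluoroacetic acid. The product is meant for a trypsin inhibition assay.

Yes, Boc suits this sequence. Its poor reputation in lysine-like phosphonate synthesis comes from the step that forms the carbon-phosphorus bond. When 5-aminopentanal enters that Lewis acid-catalysed condensation with two Boc groups on its nitrogen, it gives 5% or less, and 5-azidopentanal is used in its place.

Your phosphonate is already made. The Boc group goes on afterwards and never passes through the condensation, so that problem has no bearing on your choice.

Stir the hydrochloride in dichloromethane with a slight excess of Boc anhydride and enough triethylamine to free the amine. When the starting material is consumed, wash, dry and purify as usual. Remove Cbz with hydrogen over palladium on carbon, filter off the catalyst, and take the alpha amine straight into your coupling. Boc stays on during hydrogenolysis, which is what makes it a useful partner for Cbz here. Finally, remove it with trifluoroacetic acid in dichloromethane and isolate the salt for your assay. Go ahead with the route you have drawn.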